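Can patience spoil a measurement? Consider stem cells electrically pulsed with DNA so that they shed vesicles containing its RNA message. Loading can crest at around eight hours and then dwindle, perhaps because the cells get over the shock. A next-day collection interval misses the richest vesicles.

Or consider kidney tubules, where trypsin boosts a sodium current for a few minutes before it ebbs, probably as channels are broken down. Whoever waits for a plateau underestimates the boost. Both responses are at their most informative well before the experiment ends.

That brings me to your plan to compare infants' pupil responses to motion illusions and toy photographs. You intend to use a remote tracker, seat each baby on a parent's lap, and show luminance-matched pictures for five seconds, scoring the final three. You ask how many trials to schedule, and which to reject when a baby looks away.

Both decisions rest on a window that opens after a fleeting effect could have finished. Your picture is the pulse or the enzyme, and your score is the belated harvest. Adult pupils can distinguish categories by 350–500 ms, briefly narrowing to illusions. I can only suspect this in infants, but you might reject informative trials and retain mere recovery.

Please pilot first, keeping everything from onset. Average the whole presentation against baseline, report means before and after two seconds, and measure the early slope, shifting the adult 400–650 ms interval if needed. Base trial numbers on those measures, and require good early tracking. Reserve trials for similar patterns without illusory motion, matched in contrast too, to test whether image properties explain any dip.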